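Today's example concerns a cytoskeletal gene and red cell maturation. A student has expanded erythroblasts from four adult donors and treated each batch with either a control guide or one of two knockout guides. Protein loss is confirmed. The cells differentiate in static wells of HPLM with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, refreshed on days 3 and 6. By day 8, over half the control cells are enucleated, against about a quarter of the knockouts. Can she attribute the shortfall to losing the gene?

An enucleation percentage arises from cells dividing, surviving and expelling their nuclei in a particular medium, so it reflects both the cells and their surroundings. The surroundings become a concern when the base is Iscove's medium, IMDM, whose nutrients and salts differ from those in blood. There, even with 10% plasma, healthy cells may reach only about half the day 8 enucleation they could achieve. You would compare bases before calling such a rate intrinsic.

Now look at what our student used. HPLM is human plasma-like medium, the base you would have switched to, and her three supplements are sufficient in it. Her controls enucleate as expected. She has no reason to add a medium comparison, and she can proceed with the ordinary paired analysis.

First, she counts viable cells in each well, leaving out extruded nuclei, which are under about 7 µm. Second, she scores CD235a-positive, DRAQ5-negative cells as enucleated, using the same gates throughout, and confirms their appearance on cytospins.

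Third, she multiplies the viable count by the enucleated fraction and divides by the number seeded. This gives reticulocytes per input erythroblast, and she reports it beside the percentage because a knockout can also change growth or survival.

Fourth, she averages any replicate wells and compares each knockout with the control from the same donor. The donor is her unit of replication, and she gives the mean paired difference with a confidence interval. Fifth, she checks that the two guides agree, which makes an off-target explanation unlikely.

If the difference holds across donors and guides, she should conclude that losing the gene reduces day 8 enucleation. Her cytospins will then help her see whether the cells stalled early in maturation or at nuclear extrusion itself.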